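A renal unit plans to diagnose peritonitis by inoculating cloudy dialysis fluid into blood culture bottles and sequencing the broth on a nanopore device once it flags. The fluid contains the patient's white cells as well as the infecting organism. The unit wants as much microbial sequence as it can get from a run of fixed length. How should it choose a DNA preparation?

A run reads T bases, of which a fraction h is human, leaving T(1 − h) microbial bases. Perfect host depletion raises this to T, so the greatest possible gain is a factor of 1/(1 − h). If depletion also multiplies throughput by r, the best gain becomes r/(1 − h), and it pays only when r exceeds 1 − h.

Growth in the bottle makes h small. For positive blood cultures it is typically a little over a third, which limits the gain to about 1.6-fold. Yet r can be effectively zero, as MolYsis and QIAamp DNA Microbiome preparations of blood broth are impure and give no usable sequence in at least one laboratory. Removing the cells first can therefore risk everything for a modest return.

Dialysis fluid needs its own value of h. Extract 1–1.5 mL of untreated broth from several flagged bottles with the QIAamp BiOstic Bacteremia kit, sequence as usual, filter human reads computationally, and divide human bases by total bases. If h is below one half, or coverage arrives in time anyway, the unit should adopt direct extraction.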